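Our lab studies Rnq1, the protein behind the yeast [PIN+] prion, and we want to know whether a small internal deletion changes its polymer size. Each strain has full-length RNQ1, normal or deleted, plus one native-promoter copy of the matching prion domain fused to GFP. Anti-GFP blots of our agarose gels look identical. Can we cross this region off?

A co-expressed prion-domain fragment helps build the polymers you measure, and it can erase a mutation's size effect even when single-copy, natively driven and matched. Evidence comes from one Sup35 deletion, so test whether it applies to Rnq1. First compare strains without the fusion, at equal protein levels, using anti-Rnq1. That result decides. If you need a tag, use matching full-length Rnq1 and confirm on the same gel that it preserves the untagged difference in direction and approximate size. Meanwhile, report only that no difference was detectable with the fragment present.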